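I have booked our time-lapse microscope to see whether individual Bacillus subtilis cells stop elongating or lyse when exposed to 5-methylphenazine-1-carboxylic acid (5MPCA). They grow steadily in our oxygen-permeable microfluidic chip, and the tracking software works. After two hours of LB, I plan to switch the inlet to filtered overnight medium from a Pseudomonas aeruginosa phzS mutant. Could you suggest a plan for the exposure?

Your movies could credit 5MPCA with damage caused by other secretions, because that mutant may release almost none. Reports from different groups conflict, so test whatever you perfuse by LC-MS.

Make the feed from E. coli expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. Grow it overnight at 30 °C in shaken LB, maintaining selection if Bacillus tolerates the antibiotic. Filter, then raise activity with 5 mM dithiothreitol just before perfusion. Keep it oxygenated and at least half-strength. A channel receiving matched, reduced empty-vector filtrate will reveal what 5MPCA and its derivatives contribute.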